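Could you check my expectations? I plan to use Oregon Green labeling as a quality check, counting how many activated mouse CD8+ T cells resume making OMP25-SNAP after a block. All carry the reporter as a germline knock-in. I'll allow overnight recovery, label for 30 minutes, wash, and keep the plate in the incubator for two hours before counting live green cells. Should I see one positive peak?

Most people would first worry about cells that never received the construct, but your germline knock-in excludes that.

What catches my eye is the gap between marking a product and counting it. A cell that makes something and promptly gets rid of it can look just like a cell that hardly makes it. People hunting for the metabolite behind a drug's effect meet a similar difficulty: the active molecule can decline inside cells, possibly through export, and so be dropped from their shortlist.

Your product leaves by autophagy. Labeled mitochondria enter lysosomes, where the protein is degraded and acid can quench the dye. Nearly all activated CD8+ T cells label initially, but some fade within 30–60 minutes at 37°C. By two hours, expect a distinct dim population beside the bright one. You would undercount the cells that resumed synthesis and might discard a good culture.

Do the count directly after labeling. Wash two or three times in cold buffer, put the cells on ice and acquire straight away, setting the gate with tag-negative and freshly blocked cells. Nearly all should then be positive. If you keep the two-hour sample, regard it as a degradation chase, and split it between vehicle and 20 nM bafilomycin A as soon as labeling ends. The drug should reduce the dim population, but may not abolish it, so base your quality check on the immediate reading.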